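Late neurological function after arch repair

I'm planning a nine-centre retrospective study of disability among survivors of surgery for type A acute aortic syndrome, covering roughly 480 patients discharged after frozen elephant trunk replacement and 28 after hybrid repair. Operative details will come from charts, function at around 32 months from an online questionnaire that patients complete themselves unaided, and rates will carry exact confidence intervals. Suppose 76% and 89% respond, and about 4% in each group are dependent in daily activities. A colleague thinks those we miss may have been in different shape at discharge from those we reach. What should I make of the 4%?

Turning the percentages into people, I get about 365 respondents after frozen elephant trunk, with 15 dependent and 115 missing. After hybrid repair I get 25 respondents, with one dependent and three missing.

Missing people need not bias a rate, but here I have a direct reason to think they will. Answering requires completing an online form unaided. Aphasia, cognitive impairment and severe weakness both cause dependence and prevent that task, so the method filters out the outcome being counted. Anyone who died after discharge is also silent.

How much would it take? If all 115 were alive and 20% were dependent, the overall rate would be about 8%, double the observed figure. That seems entirely plausible to me. The extreme bounds are roughly 3–27%, and the three missing hybrid patients alone could move their group from 4% to 14%.

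I would compare discharge neurological status between respondents and nonrespondents, as the colleague's concern suggests. However, similar charts would only partly reassure me, because later strokes and decline would be missed.

I read the 4% as dependence among survivors able and willing to answer unaided, and probably an underestimate for all survivors. Nor does it show that the operations are equivalent, since one in 25 has an exact interval of about 0.1–20%. Before starting, I would add vital status checks, telephone follow-up and caregiver responses using a structured modified Rankin assessment, then report deaths separately and give bounds for those still missing.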